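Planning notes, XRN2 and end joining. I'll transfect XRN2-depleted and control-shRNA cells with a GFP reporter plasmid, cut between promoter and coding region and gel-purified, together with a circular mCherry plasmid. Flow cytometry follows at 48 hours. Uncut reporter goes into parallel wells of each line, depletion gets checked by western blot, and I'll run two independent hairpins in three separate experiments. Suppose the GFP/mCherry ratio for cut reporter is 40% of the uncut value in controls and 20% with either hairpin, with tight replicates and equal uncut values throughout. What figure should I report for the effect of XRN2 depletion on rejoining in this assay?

The cut separates the promoter from the GFP coding region, so a cell makes GFP only after it has rejoined the ends. Gel purification removes most of the uncut plasmid that would otherwise glow without repair. Dividing by mCherry corrects for delivery, and dividing by the uncut value in the same line corrects for how well that line expresses an intact reporter. That last step is useful for an RNA-processing enzyme like XRN2, and the equal uncut values show that depletion hasn't changed GFP expression relative to mCherry.

Normalised rejoining is therefore 40% in controls and 20% in depleted cells. The effect is 20/40 = 0.5, so depleted cells give half the control level. Getting the same value with two independent hairpins makes an off-target explanation unlikely.

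Does it matter that a transfected plasmid lacks the normal chromatin setting of a chromosomal break? It would if I were claiming that chromosomal repair falls by the same amount. My question is about rejoining in this assay, though, and both lines receive the same substrate and repair it with their own enzymes. The nature of that substrate can't create a difference between them unless depletion changes how they handle it, which is what I'm measuring. Calling the result plasmid end joining describes it accurately, and the number needs no adjustment.

I'll report a 50% reduction in plasmid end-joining efficiency at 48 hours, from 40% to 20% of the uncut reporter value. The absolute drop is 20 percentage points, which I shouldn't describe as a 20% reduction. For the figure, I'll calculate the depleted-to-control ratio within each experiment and plot each hairpin separately, showing the three values with their mean and standard deviation, alongside the western blot.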